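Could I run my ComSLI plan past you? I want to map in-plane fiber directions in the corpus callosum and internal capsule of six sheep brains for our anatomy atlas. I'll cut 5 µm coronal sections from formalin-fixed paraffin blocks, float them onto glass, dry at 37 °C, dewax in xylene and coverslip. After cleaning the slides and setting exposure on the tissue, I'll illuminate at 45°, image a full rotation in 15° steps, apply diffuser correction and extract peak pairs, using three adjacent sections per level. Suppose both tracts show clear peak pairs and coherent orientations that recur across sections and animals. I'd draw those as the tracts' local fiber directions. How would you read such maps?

Let's start with what produces the signal. Scattered light imaging grew up on thicker, hydrated brain sections with intact myelin, whereas paraffin processing and xylene strip out much of the lipid. If we needed myelin's birefringence, as polarized light imaging does, that would be serious. But ComSLI needs only aligned structures whose refractive index differs from their surroundings. The fixed protein framework of axons and sheaths, with the spaces between them, survives processing and still scatters perpendicular to the fibers.

Thin sections and a closely matched mountant could weaken that scattering. We would then expect faint, erratic profiles, so clear peak pairs would answer that worry. The 15° steps limit how well we separate shallow crossings, but are adequate for dominant directions.

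Could something else give us coherent orientations? Uneven illumination is handled by the diffuser correction, and surface dirt by cleaning. Knife marks and chatter deserve more thought, because they can recur in adjacent sections. However, they follow the cutting geometry straight across anatomical boundaries, and would hardly imitate both the callosal arch and the oblique internal capsule in six animals. Cutting compression can shift angles somewhat, but flotation relieves much of it, and the directions still describe the mounted section.

We should also consider fibers leaving the coronal plane, particularly in parts of the internal capsule. As fibers steepen, their peaks tend to move together, merge or lose contrast. Where we have clear pairs, we can reasonably recover the in-plane component, which is all you intend to map.

I would go ahead as planned and read the maps as the local in-plane fiber directions of both tracts. Given the results you describe, I am fairly confident that the risk of a preparation artifact masquerading as anatomy is low.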